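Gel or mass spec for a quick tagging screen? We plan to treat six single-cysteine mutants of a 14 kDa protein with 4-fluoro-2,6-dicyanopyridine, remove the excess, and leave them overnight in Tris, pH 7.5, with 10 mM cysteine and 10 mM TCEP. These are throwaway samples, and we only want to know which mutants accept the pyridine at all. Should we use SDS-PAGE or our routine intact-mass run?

Cystine precipitation is what people tend to fear overnight, but your TCEP covers that.

What catches my eye is a charged reagent used dilute with little salt, conditions under which a reaction can lag far behind its chemical relatives. Cysteine addition to this tag does lag, possibly through unscreened repulsion. Converting both nitriles promptly takes 0.5 M cysteine and 300 mM NaCl, so your samples will probably have unfinished metal sites.

Your question, however, is decided in the preceding step. A protein that accepts the pyridine gains 127, 231 or 335 Da, according to whether zero, one or two cysteines follow. All three mean yes, so stalling cannot change the verdict.

Leave the incubation as it is and use intact mass, since an ordinary gel won't reliably resolve such small increments. Score any of those three shifts as a positive.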